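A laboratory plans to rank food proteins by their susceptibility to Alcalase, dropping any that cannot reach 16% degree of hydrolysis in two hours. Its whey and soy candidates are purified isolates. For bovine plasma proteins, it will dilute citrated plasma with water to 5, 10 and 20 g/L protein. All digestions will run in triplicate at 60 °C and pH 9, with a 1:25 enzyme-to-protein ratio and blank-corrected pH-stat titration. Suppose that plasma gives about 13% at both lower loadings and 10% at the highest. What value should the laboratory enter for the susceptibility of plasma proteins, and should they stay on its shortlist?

The tempting reading is that 10% reflects a problem at high loading, while agreement at 5 and 10 g/L reveals a true susceptibility of 13%, below the cutoff. Blank correction should deal with background base consumption, and at pH 9 the released amino groups are largely deprotonated, so titration is unlikely to miss much cleavage. Viscosity or aggregation might explain the highest loading, but should matter less in the dilute digests.

A low value can also arise because the enzyme has been disabled. Unlike purified isolates, whole plasma carries abundant active protease inhibitors, including alpha-2-macroglobulin and serpins, which can act on subtilisins such as Alcalase. Inhibitors make up several percent of plasma protein, so they could matter at a 1:25 dose, particularly if that ratio refers to the commercial liquid, only part of which is enzyme. Incubation at 60 °C may weaken them, but cannot be assumed to do so before they react. Citrate could add to the loss by binding the calcium that stabilizes Alcalase.

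Dilution does not test this possibility. Because the enzyme is dosed in proportion to protein, the ratio of inhibitor to enzyme is identical at every loading. A tightly binding inhibitor would remove about the same fraction of activity each time, producing exactly the reassuring agreement seen at the two lower concentrations. The 13% may therefore describe surviving enzyme activity as much as the digestibility of the proteins.

No intrinsic susceptibility value should be entered yet. The 13% should be recorded only as an apparent result for untreated citrated plasma, and it is probably an underestimate, although reaching 16% is not assured. Plasma proteins should stay provisionally on the shortlist. The deciding measurement is a repeat at 5 g/L on plasma dialyzed free of citrate and preheated to inactivate its inhibitors, with whey and soy treated identically, since heating also unfolds the substrates.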